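A hasty reader would call a fly neuron's branch input-only if it carried a dendrite marker and little of the vesicle marker syt::GFP. Yet in peptide-releasing neurons, such branches can make output synapses. The marker probably follows mainly peptide-filled vesicles and overlooks the small ones holding classical transmitters.

Sequencing that captures only monophosphate RNA ends misleads too. In Bacillus subtilis lacking RNase J1, a cut leaving a hydroxyl end can go unseen until an unidentified activity trims off two nucleotides, so it is mapped in the wrong place. Both methods appear to survey a whole class while responding to only some members.

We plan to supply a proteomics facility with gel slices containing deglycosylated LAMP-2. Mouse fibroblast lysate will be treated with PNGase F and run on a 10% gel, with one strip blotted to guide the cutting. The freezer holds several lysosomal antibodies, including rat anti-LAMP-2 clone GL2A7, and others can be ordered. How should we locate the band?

The guide blot must find a chemically altered target, and alteration can remove whatever a probe recognises. Digested LAMP-2 may be as invisible as the small vesicle or the hydroxyl end, leading us to discard a good preparation.

GL2A7 in particular can give a blank lane after PNGase F, possibly because its binding depends on a glycan. Experience varies between labs, so run a pilot.

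1. Obtain an antibody against the unglycosylated cytoplasmic tail, checking which isoform it recognises.
2. Compare it with GL2A7 on a digest and on a mock reaction, identically denatured and incubated without enzyme.
3. Probe the digest for LAMP-1 with C54H11. If that band is strong and shifted and the mock is normal, a GL2A7 blank points to lost recognition.
4. Cut where an antibody validated on digested LAMP-2 places the band, expected at roughly 40–50 kDa.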